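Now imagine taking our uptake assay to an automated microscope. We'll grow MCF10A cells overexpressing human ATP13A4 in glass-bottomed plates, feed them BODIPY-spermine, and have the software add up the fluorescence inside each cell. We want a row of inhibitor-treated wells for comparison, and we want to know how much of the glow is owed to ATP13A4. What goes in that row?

Many of you will say benzyl viologen, since it dims MCF7 cells. But these overexpressers stay bright with it, and you'd dismiss a transporter that lifts uptake at least tenfold. A microscope doesn't change that.

The drug that dims them is MGBG, a spermidine analog. Use ten micromolar for half an hour, then one micromolar probe for two hours, and image promptly, checking cell health. Some transport may persist, so plate parental cells and the inactive D486N mutant too, all with and without drug. To get ATP13A4's share, subtract mutant from wild type.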